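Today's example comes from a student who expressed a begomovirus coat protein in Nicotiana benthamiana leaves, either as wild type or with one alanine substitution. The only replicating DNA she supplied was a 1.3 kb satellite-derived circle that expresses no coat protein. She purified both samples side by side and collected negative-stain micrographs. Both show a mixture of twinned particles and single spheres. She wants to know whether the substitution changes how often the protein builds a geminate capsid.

Count the twinned and single particles in each sample, with the file names hidden, and divide the twinned count by the total. That is her geminate fraction, and she can compare it directly between mutant and wild type.

When would such a count mislead us? If she had supplied full-length DNA, around 2.7 kb, she could also have obtained doubles. These are two separate isometric shells, probably tethered by one DNA molecule, and even a protein with a broken geminate interface can make plenty of them. She would then have to accept only pairs joined along a straight line across their full width.

But look at her DNA. At 1.3 kb it is half-length and fits inside one shell, so the condition that gives rise to doubles is missing. Her twinned particles can be read as geminates in the ordinary way.

Expect many singles even from wild type, perhaps a little over half. If the mutant's fraction matches the control across independent preparations, she can conclude that the substitution is tolerated with this DNA.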